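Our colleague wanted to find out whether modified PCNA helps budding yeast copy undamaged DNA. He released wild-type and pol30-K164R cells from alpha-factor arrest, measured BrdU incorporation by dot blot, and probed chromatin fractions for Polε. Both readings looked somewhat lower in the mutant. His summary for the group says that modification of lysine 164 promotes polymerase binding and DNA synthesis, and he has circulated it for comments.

The summary goes beyond the evidence, because his mutation changes the protein as well as blocking its modification. Fission yeast shows why that matters. There, K164R behaves as a weakened clamp: its sluggish bulk synthesis is not reproduced by deleting the ubiquitin ligase Rad18, nor its Polε loss by deleting Rad18 or the SUMO ligase Pli1. Losing ubiquitylation instead delays late regions, reduces loaded PCNA and leaves more single-stranded gaps.

Those findings vary among groups and may not transfer to budding yeast, where SUMO is the main PCNA modification in undamaged S phase. He needs his own controls.

I recommend repeating both assays with rad18Δ and siz1Δ, Siz1 being the relevant SUMO ligase here, each alone and combined with pol30-K164R. He should distinguish starting S phase late from moving through it slowly. A modification earns credit only if its ligase deletion shares the defect and the double mutant is no sicker in that assay. Single deletions cannot exclude redundant modifications. Meanwhile, the summary should read, "The pol30-K164R allele reduces DNA synthesis and bound Polε, for reasons not yet established."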